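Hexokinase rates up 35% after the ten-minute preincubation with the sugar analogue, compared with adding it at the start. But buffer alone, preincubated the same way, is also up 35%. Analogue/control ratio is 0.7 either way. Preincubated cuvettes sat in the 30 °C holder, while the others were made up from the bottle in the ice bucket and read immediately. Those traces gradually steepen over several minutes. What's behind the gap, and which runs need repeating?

The gap is almost certainly temperature. The preincubated cuvettes had ten minutes to reach 30 °C, while the others started cold and sped up as they warmed. Buffer alone gives the same increase, and the analogue inhibits by about 30% either way, so there is no sign of time-dependent inhibition.

Repeat the cold-start runs, both analogue and control, if you need their absolute rates or a clean preincubation comparison. The preincubated runs stand. First check the late slopes of the cold traces: if they straighten out and match the preincubated rates, that supports warming and may be enough for a rough comparison.

For the repeats, bring the buffer to 30 °C in a water bath and keep only the stocks on ice. Give every cuvette the same ten minutes in the holder with enzyme, add the analogue at either the beginning or the end, and start with a small volume of substrate. Include a preincubated pair for a same-day comparison.

If traces still steepen with the liquid at 30 °C, and you are using a G6PDH-coupled assay, suspect coupling lag. Double the coupling enzyme and fit the linear portion.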